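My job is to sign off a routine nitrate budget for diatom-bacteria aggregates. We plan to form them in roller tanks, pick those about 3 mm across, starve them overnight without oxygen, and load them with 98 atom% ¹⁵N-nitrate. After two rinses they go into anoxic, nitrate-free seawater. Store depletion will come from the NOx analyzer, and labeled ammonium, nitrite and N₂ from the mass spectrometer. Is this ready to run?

We know the enrichment of what we add, but the reactions draw on an inner compartment whose enrichment we never measure. A compartment topped up before it is empty holds a blend of old and new, and its products inherit that blend.

The diatoms could easily have nitrate left after one night, and rinsing only cleans their surroundings. The analyzer will see both isotopes disappear, while I credit only the heavy one as product. Every yield would come out low, perhaps two- or threefold, and I'd go hunting for a leak that needn't exist.

The plan needs an addition, since starving and reloading can leave half the store unlabeled. I'll reserve three rinsed replicates per batch at time zero, freeze and thaw them repeatedly, and correct for nitrate in the water they carry. Part of each extract goes for total nitrate. In the rest I'll remove nitrite, reduce nitrate with cadmium, and convert it with sulfamic acid to N₂ for isotope analysis. That gives the store's ¹⁵N fraction, by which I'll divide each labeled product before summing the budget.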